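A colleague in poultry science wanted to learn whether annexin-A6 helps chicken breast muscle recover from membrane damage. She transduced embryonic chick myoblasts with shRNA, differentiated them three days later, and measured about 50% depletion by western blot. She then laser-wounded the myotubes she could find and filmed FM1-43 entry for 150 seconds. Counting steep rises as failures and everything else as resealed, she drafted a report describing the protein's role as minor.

The conclusion is premature because the cells were not followed long enough. Incomplete depletion can yield gradual rises and very high plateaus, leaving perhaps half the traces uninterpretable. Her rule treats all of these as successes, although some of those cells may soon die. Calling them all failures would be equally unjustified. She should repeat the work with each cell's later fate as the primary readout.

1. Compare fusion with that of scrambled controls, since annexin depletion can prevent myotubes from forming. If it is impaired, start differentiation first and transduce about eight hours later.
2. Assess knockdown by immunofluorescence within myotubes. Her blot also sampled unfused myoblasts.
3. Culture on gridded glass. Save a picture and grid code for each field, and number both the targets and several neighbors that will be left unwounded.
4. Injure the targets one after another in 2 mM calcium, over about one square micrometer, at a dose most control cells survive.
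5. Image the dye every one to two seconds for a few minutes. With boundaries drawn from controls with and without calcium, class low plateaus as repaired, large sustained rises as unrepaired, and all others as undetermined.
6. Photograph the same fields one hour after injury and mark every numbered cell attached or missing. Missing cells stay in the dataset.
7. Compute loss fraction = missing wounded cells / all wounded cells. Compare knockdown with scrambled, aiming for about 100 cells each over five independent experiments, and show the three dye classes too.
8. Establish specificity with a rescue or another shRNA.

Support for this approach is narrow and results across labs are mixed, so she must check it in chick cultures. Unwounded neighbors should persist in both groups, attached cells should prove alive by viability staining, and clear dye failures should predict disappearance. The endpoint is unsuitable if knockdown loosens adhesion or dead cells stay attached, and it will not reveal repair that is slow but successful.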